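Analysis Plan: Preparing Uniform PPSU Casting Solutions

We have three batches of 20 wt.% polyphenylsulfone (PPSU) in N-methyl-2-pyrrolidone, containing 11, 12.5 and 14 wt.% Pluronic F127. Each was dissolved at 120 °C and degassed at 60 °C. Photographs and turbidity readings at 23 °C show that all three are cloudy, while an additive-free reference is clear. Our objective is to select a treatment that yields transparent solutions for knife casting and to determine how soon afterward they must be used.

The natural first attempt would be a series of holds at 40–60 °C. We will not pursue this, because heat promotes separation in these blends and all three compositions remain two-phase between 20 °C and the solvent's boiling point.

The primary treatment will instead be cooling to about −16 °C followed by unassisted return to 20–25 °C. This should give a metastable solution whose slow demixing leaves time for casting.

After gently remixing each batch, we will fill and seal replicate vials. As no cold hold time is established, we will compare 4, 16 and 48 hours, with controls left on the bench. Gelling while cold will not count as failure.

Vials will be assessed only after regaining room temperature. A pass requires transparency, smooth flow and the absence of layers or lumps. Existing guidance rests largely on inspection by eye, so we will also record turbidity, repeating the reading hourly to define the working period.

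We will adopt the shortest passing hold, extending it if none passes. Treated solutions will be cast promptly with unheated tools and never rewarmed.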